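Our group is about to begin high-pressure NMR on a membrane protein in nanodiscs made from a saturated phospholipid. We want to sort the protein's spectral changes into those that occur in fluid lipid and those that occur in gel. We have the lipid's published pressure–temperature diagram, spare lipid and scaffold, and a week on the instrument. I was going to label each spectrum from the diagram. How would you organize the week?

Spend the first two days finding where your loaded discs gel. A protein in the bilayer can raise the gelation pressure, in some discs by around 600 bar, so spectra that the diagram labels gel could come from mostly fluid lipid. That figure can't be assumed for your combination of protein, lipid and disc size.

Use the spare material to make empty discs, and pick a temperature at which both preparations start fluid. For each, record 1D proton spectra 100 bar apart, with 15 minutes of equilibration before every one. Follow the acyl-chain intensity. You are looking for a sigmoidal decrease, whose inflection marks the midpoint, so don't settle for a smooth drift. If you get no inflection, go cooler when the signal never weakens and warmer when it is weak to begin with.

Matching midpoints mean that the empty-disc value is good at that temperature. With differing ones, take every label from the loaded sample's curve. Then devote the remaining days to protein spectra at that same temperature, spaced below, through and above the measured transition.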